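A purple ring can remain in a vial after ethanol has supposedly extracted the stain from a bacterial film. Only the extracted dye gets measured. If treated films retain more than controls, possibly because their cells attach more densely, a real increase in staining can vanish from the results.

Soil minerals separated in a heavy salt solution are commonly rinsed before carbon analysis. Some carbon leaves in the rinses, and the proportion depends on the soil. In both methods, an unmeasured fraction takes an unequal share of the target, lowering totals and bending comparisons.

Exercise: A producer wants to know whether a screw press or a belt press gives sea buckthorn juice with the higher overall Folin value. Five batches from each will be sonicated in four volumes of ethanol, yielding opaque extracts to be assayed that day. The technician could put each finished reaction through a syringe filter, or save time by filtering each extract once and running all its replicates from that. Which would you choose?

Solution: The second option discards material before it has had a chance to register. The residue on the filter is the counterpart of the purple ring and the soil rinses, because it probably retains reactive compounds despite sonication. Folin values in this juice come out roughly 20 to 35% lower that way. The presses may also produce different amounts of fine pulp, so the losses need not cancel, and the producer could choose the wrong machine.

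Choose the first option. Unlike the film, the residue is not given a second extraction, and unlike the soil's salt, it cannot stay, because it scatters light. It should be removed after reacting. A preliminary high-speed spin is no substitute, and the loss is too variable for a fixed correction. Resuspend each extract before pipetting, and stagger the reactions so that slow filtration doesn't alter their duration. Filter each through 0.22 μm Nylon 66, standards and blanks included, and read promptly at 760 nm.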